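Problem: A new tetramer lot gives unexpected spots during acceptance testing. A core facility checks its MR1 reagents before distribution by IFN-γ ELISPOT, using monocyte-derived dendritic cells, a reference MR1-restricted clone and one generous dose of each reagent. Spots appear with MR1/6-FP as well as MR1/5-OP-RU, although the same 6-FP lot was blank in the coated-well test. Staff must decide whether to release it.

The usual first move is to discard the lot. However, MR1/6-FP that is blank on coated wells can stimulate at high doses with dendritic cells, so a replacement might behave identically. The cause is unknown, and the evidence covers one clone.

Run matched dilutions of both reagents to well under 0.1 pM in the complete coculture, against reagent-free coculture wells. Record where 6-FP starts climbing. Specify a lower dose at which it stays at baseline and 5-OP-RU gives a distinct, submaximal signal. If none exists, hold the lot and investigate.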